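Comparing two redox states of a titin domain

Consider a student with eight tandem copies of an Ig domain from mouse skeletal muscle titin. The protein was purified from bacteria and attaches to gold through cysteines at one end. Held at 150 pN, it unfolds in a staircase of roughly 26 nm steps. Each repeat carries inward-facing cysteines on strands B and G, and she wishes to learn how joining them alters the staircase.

Such sheltered cysteines call for a catalyst, as peroxide by itself may leave the majority unjoined for days. She should react the protein overnight with 1 mM CuCl₂ and 0.3% H₂O₂, excluding chelators and reductants, and raise the temperature from 4 °C to ambient if conversion lags. A 30–60 minute exposure to 20 mM TCEP on ice then selectively reduces the accessible anchoring cysteines, and size exclusion removes the reagents. Because few domains have been characterized this way, she should verify that steps near 6 nm have replaced most of the long ones.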